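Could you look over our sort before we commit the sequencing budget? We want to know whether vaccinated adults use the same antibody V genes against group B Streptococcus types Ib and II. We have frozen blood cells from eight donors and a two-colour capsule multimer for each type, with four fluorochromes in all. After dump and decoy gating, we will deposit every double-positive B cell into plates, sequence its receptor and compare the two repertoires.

Your comparison depends on sorting cells that bind through their antibodies. These sialylated capsules also catch unrelated B cells, apparently via Siglecs, and dump, decoy and double-positive gates all admit them. Their sequences would contaminate both repertoires and could make them look alike.

1. Treat cells with unlabelled anti-Siglec-9 at 10 µg/mL before the multimers.
2. Sort cells bearing exactly one serotype's two fluorochromes. Keep multi-serotype binders in separate plates.
3. Pilot this with and without blocker, since supporting evidence is sparse. Look for fewer multi-serotype binders with single-serotype cells preserved.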